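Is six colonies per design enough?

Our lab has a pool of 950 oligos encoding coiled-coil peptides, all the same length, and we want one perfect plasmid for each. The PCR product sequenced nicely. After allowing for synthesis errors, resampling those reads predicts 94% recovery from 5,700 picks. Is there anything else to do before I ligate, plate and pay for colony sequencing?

Design frequencies among colonies can differ sharply from those in the PCR product, even when every insert is the same length. Your 94% is therefore a best case, and you could end up with about half. How often that happens is poorly established, so check your own plates.

Aim for far more independent transformants than picks, with a brief outgrowth. Reserve some plates, scrape others bearing many times 5,700 colonies, and sequence the extracted plasmids with as little PCR as possible.

Then average 1 − (1 − u·p·q)^N across all 950 designs. N is the number of picks, and p is a design's share of the scrape, or zero if unseen. A few dozen individually sequenced clones supply u, the pure and readable fraction, and q, the perfect fraction among those.

Buy sequencing in batches according to that curve. If it levels off too low, spend the money on a fresh cloning or a small pool of the missing designs. Further colonies would mostly repeat peptides you already have.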